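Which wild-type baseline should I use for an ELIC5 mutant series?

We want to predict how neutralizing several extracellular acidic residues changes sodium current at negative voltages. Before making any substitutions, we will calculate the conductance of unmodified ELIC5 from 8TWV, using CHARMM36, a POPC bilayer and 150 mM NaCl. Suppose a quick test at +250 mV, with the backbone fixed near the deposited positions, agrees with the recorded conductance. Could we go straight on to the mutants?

Most people would accept that match and keep the same restraints for every run. Here that would spoil the very current you care about. ELIC5 restrained to its cryo-EM model gets outward conductance right while underestimating inward conductance about fourfold. The real channel is nearly symmetric, and a test at +250 mV cannot reveal the discrepancy.

The error arises in the extracellular domain, where you intend to make your substitutions. Whether it reflects tight fenestrations, as seems likely, or Na+ getting trapped at acidic sites is unsettled. In either case, your baseline needs a protein that has relaxed before you restrain it.

Begin with 5 ns of backbone restraints at 5 kcal/mol/Å², taper them to zero over 20 ns, and equilibrate for another 25 ns. Then comes the essential part, which is four independent runs of roughly 1 µs with the backbone free and the field off. Leave 0.25 kcal/mol/Å² restraints on the agonist so that it stays bound. The fenestrations and apical opening will widen, while the pore will tighten somewhat and still conduct.

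Once the RMSD has leveled off, at 500–600 ns, pick two or more frames with an open, hydrated pore. Make each frame the reference for its own 5 kcal/mol/Å² backbone restraints. From each, collect three 150 ns trajectories at each of −250, −100, 0, +100 and +250 mV, and compare the two polarities with recordings separately.

Inward conductance should now be close to experiment, with most Na+ entering through the fenestrations lined by those acidic residues. The outward-to-inward ratio falls to less than half its former value. You will lose the pleasing match at positive voltage, since outward conductance overshoots by around three-quarters, and your write-up should say so.

Your question concerns inward current, so build the mutant series on the relaxed baseline.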